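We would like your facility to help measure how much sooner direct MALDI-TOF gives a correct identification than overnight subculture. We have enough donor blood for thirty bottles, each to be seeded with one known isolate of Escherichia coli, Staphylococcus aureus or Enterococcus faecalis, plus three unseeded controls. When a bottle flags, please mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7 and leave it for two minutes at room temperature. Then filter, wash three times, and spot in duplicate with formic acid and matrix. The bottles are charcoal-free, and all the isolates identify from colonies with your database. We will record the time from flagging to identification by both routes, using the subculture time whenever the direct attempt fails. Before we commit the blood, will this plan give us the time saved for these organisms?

The lysis buffer has to destroy blood cells while leaving bacterial proteins inside cells that a filter can retain. A pH of 11.7 is harsh, and E. coli, with its thin wall and outer membrane, is the most likely of the three to be injured. However, the exposure lasts only two minutes at room temperature, the broth dilutes the buffer threefold, and Brij 97 is a mild, nonionic detergent. Some loss of viability would matter for a later growth assay, but MALDI-TOF reads abundant proteins, largely ribosomal, and does not need living cells. The thick walls of S. aureus and E. faecalis should withstand the treatment, and formic acid on the target helps release their proteins.

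Residual detergent could suppress ionization or add polymer peaks, while CAPS and haemoglobin could also degrade the spectra. All are soluble and should largely pass through the filter, with three washes to remove what remains. Charcoal, which would be retained with the bacteria, is absent. A flagged bottle usually holds tens of millions to a billion of these organisms per millilitre, so the sample should generally provide enough material for duplicate spots.

The comparison itself is sound. Each bottle contains one known isolate that the database recognizes, so mixed spectra and missing entries are not concerns, and a wrong identification will be evident. The unseeded bottles check for contamination of the blood. Both clocks start at flagging, which removes differences in the time taken to turn positive. Most importantly, a failed direct attempt is assigned the subculture time and counts as no saving, so failures cannot drop out and flatter the average.

Thirty paired results should readily show a difference between a procedure taking under an hour and an overnight incubation, although success rates for individual species will be rough. The plan is very likely to give the time saved for these organisms in seeded bottles, and the blood can be committed with the protocol as written.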